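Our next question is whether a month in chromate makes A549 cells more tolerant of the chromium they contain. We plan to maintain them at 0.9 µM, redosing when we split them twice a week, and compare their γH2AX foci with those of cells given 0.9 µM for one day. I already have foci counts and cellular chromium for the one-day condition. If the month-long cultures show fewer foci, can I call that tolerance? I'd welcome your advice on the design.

Measure chromium in the long-term cultures first, and adjust the one-day dose to match before comparing foci. Repeatedly passaged A549 cells may contain only about a third of their first-day concentration, even if they grow poorly and keep receiving chromate. Fewer foci could simply reflect less chromium.

Take weekly readings over a two-week pilot to establish that the level is steady, always at the same density, medium volume and time after dosing. Express chromium per total cell volume and deduct the untreated value. Multiply 0.9 µM by the ratio of the long-term level to the one-day level, which may give about 0.3 µM. That expectation rests on sparse evidence, so try 0.1, 0.2, 0.3, 0.5 and 0.9 µM at matching density and read the dose from the curve.

At the end of the month, assay chromium in sisters of the cultures you stain. Check the day after a feed and just before the next one too, since an earlier peak could affect damage. Fewer foci at equal burden would be better evidence of tolerance.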